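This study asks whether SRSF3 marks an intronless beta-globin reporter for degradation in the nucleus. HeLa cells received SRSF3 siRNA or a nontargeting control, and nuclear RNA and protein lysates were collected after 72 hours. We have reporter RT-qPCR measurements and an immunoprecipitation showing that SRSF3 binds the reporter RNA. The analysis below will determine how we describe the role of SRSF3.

Before interpreting reporter levels, we will blot every lysate for SRSF3, RBM7, ZCCHC8, MTR4, the exosome subunit RRP40 and actin, using serially diluted control lysate as the standard. RBM7, ZCCHC8 and MTR4 form NEXT, an exosome adaptor that declines upon SRSF3 knockdown in HeLa cells. Its loss could stabilize the reporter regardless of binding, and probing SRSF3 alone would miss it.

If any subunit falls or cannot be measured, we will report that SRSF3 may act directly, through loss of NEXT, or both. Unchanged subunits and an unchanged known NEXT substrate would make this indirect route unlikely.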